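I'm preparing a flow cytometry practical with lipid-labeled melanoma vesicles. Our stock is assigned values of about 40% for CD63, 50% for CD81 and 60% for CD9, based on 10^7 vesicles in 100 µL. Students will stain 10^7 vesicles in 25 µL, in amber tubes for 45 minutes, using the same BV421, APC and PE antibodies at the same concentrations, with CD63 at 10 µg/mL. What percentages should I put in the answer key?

You would be carrying expected values from one reaction size to another, with as much sample in a quarter of the liquid. Matching concentrations doesn't ensure matching labeling after such a change, even with reagent apparently to spare. Some targets can tolerate it while others are undercounted, and only testing tells you which.

In your class, the likely casualty is CD63. Students who follow every instruction would match two of your values, miss the third badly, and perhaps lose marks for their pipetting.

Expect CD81 and CD9 to remain near 50% and 60%, but CD63 could come out near 10%, since this volume reduction can lower its percentage about fourfold. The cause hasn't been established: the small tube has both more crowded vesicles and less antibody for each. Doubling the concentration may leave the result just as low.

The simplest course is to have students stain CD63 in 100 µL, using 1,000 ng per tube, and keep 25 µL for the other two. If that costs too much, try 2.5 × 10^6 vesicles in 25 µL, which needs only 250 ng. Rehearse each marker at both volumes and both inputs, gated against isotypes, and put 40% in the key for the small CD63 reaction only if it agrees with the large one.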